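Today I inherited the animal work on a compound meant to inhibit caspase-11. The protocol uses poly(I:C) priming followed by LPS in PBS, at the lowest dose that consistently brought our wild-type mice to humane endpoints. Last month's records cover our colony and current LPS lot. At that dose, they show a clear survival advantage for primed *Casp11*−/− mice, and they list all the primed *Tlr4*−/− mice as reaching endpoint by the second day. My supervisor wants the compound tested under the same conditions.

A dose chosen from wild-type deaths causes trouble when those deaths still need TLR4. Poly(I:C) does not guarantee otherwise, and a compound that blocked only TLR4 would then look like a caspase-11 inhibitor. The sign would be primed *Tlr4*−/− mice surviving the challenge. Ours succumbed, with this lot and in this colony, while the caspase-11 knockouts kept their advantage. The dose already does its job, so I will use it unchanged.

1. I'll prime intraperitoneally with 10 mg/kg poly(I:C) and give the established dose of ultrapure O111:B4 LPS by that route seven hours later. I'll reserve enough of the current lot for the whole experiment and keep PBS as the diluent.

2. I'll randomize wild-type and *Tlr4*−/− mice to compound or vehicle, with an inactive analog if the chemists have one. Both genotypes belong in the routine design because TLR4 can speed a death for which it is not required. A concurrent *Casp11*−/− group will show the most that selective inhibition could achieve.

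3. I'll calculate group sizes for a log-rank test from last month's survival times. This model depends only partly on caspase-11, so I should budget for incomplete rescue. Simply telling one-quarter survival from none would take about 25 to 30 animals per arm at 80% power.

4. I'll record body temperature, apply our approved humane endpoints and schedule checks beyond 48 hours. Animals lacking TLR4 can take two days to decline, and I want their final outcomes.

5. I'll look for protection in both treated genotypes and report it alongside an enzyme or binding assay. Survival alone would not distinguish caspase-11 from a later step such as gasdermin D.

No further titration is needed. I'll tell my supervisor that the conditions stand and book the animals.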